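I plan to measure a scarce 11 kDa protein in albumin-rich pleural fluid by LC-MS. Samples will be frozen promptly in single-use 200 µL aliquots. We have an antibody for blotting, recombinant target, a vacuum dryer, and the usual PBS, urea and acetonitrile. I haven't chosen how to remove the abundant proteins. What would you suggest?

Repeated thawing is the usual worry, but your single-use aliquots dispose of it. I'd think harder about keeping only the molecules that pass a physical test, since those may poorly represent what you started with. Antibody columns do this to sugar-coated antigens: they retain a subset that binds other antibodies differently, probably owing to its sugars.

With your supplies, the test would be staying dissolved in acetonitrile. Any target that fails it leaves with the albumin, and the fluid looks poorer in your protein than it is.

Experience with serum says that the diluent decides this, although why is unknown. Water permits abundant proteins to precipitate at 60% while small ones remain behind in solution. Buffer salts make the small ones drop out earlier. Pleural fluid may behave likewise, but you'll need to check.

Start with 50 µL of fluid, 50 µL of pure water and 150 µL of acetonitrile. Skip urea, as the solvent itself partly denatures. Sonicate for 10 minutes and spin at 12,000 × g for 10 minutes. Using spiked fluid, compare percentages from 45% to 70%, blotting pellets and supernatants, and adopt the lowest that removes albumin on a gel while sparing your target.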